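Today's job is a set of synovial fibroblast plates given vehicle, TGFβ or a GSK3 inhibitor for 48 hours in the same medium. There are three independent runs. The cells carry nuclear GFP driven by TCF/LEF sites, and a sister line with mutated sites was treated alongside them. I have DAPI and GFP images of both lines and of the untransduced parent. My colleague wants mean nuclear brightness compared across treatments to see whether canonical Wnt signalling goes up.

Nuclear brightness would worry me if this were a β-catenin stain. TGFβ can raise that protein all over a fibroblast, its dephosphorylated form included, with no gain in Wnt transcription. I would then need a per-cell nuclear:cytoplasmic ratio to distinguish enrichment from general accumulation.

These images show GFP made from a TCF/LEF reporter, though, so the amount of signal already reflects the transcription we care about. The GFP goes to the nucleus whatever the pathway is doing, and dividing by cytoplasm could cancel a real response. My colleague's plan is right.

I will segment on DAPI, measure mean nuclear GFP and subtract the untransduced background. Then I will average each condition within each run and compare it with that run's vehicle. The GSK3 inhibitor should brighten the reporter line, and the mutated line will reveal changes unrelated to TCF/LEF.

Labs disagree about whether TGFβ activates this pathway, so I will assume neither outcome and check whichever I get against AXIN2 expression.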